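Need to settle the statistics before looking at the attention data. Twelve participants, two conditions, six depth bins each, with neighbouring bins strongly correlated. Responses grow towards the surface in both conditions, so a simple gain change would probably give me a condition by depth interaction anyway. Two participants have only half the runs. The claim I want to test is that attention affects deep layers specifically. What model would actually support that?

I'd use a model in which pure gain is the null, and test whether the deep response exceeds what that gain predicts. You're right that an ordinary interaction can't support the claim.

Collapse the six bins into anatomically defined deep, middle and superficial pairs, using an independent localiser for the ROI. For each participant, estimate gain as the attended response divided by the unattended response, pooling the middle and superficial bins before dividing. Then calculate the attended deep response minus gain times the unattended deep response. Test those twelve values against zero with a two-sided one-sample t test, reporting the confidence interval and individual points, with a sign-flip test as a check. One contrast per person takes care of the correlation between bins, and this one avoids dividing by small deep responses.

Keep the two participants with half the runs, provided both conditions are represented. Their estimates are just noisier, so use equal weights and repeat without them as a sensitivity check.

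If unattended responses are weak even in the upper bins, ratios become unstable, and I'd choose a Bayesian hierarchical model instead. Give each person a latent depth profile, a gain and an extra deep attention term, with correlated errors estimated from their runs. Avoid ordinary regression of attended on unattended responses, because noise in the predictor flattens the slope and can manufacture a deep effect.

To say "specifically deep", require both a positive excess and a positive raw attention effect in the deep bins, then check the excess against middle and superficial separately. That supports preferential modulation. Saying "only deep" also needs equivalence tests elsewhere, which twelve people may not support. With gradient-echo BOLD, deep activity drains upwards and tends to dilute your contrast, so plan a drainage correction as a secondary analysis.

Before unblinding, simulate pure gain, an additive offset and a deep effect. An offset can also pass this test, so check that the raw difference isn't simply flat across depth.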